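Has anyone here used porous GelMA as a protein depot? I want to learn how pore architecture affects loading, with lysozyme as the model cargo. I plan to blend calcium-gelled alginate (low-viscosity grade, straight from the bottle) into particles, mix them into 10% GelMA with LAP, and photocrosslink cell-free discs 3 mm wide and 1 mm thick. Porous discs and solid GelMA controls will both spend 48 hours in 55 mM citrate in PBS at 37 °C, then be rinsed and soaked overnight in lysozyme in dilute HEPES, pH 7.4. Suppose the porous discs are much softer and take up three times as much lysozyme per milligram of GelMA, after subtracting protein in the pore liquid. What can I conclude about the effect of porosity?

Follow the alginate through your procedure. It enters as particles held together by calcium, and GelMA is crosslinked around them. Citrate then captures the calcium, and the particles liquefy. But dissolving a particle and removing its polymer are separate steps, and the chains still have to escape through the surrounding gel.

Citrate should penetrate a 1 mm disc easily in 48 hours. Alginate is another matter, because even a low-viscosity grade contains long chains, often tens to hundreds of kilodaltons. Particles open to the surface may empty, while enclosed ones may retain much of their polymer behind 10% GelMA, though results differ between labs on whether alginate stays trapped after citrate. Softness cannot settle this, since a pocket of liquid alginate bears hardly more load than a pocket of buffer.

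Now add the cargo. At pH 7.4, lysozyme is strongly positive and alginate is strongly negative, and dilute HEPES does little to screen their attraction. A modest amount of retained alginate could therefore bind a substantial amount of protein. Your solid controls never contained any.

Do your corrections cover this? Subtracting pore liquid removes freely dissolved protein, but leaves anything bound to trapped alginate. Dividing by GelMA mass then credits that protein to the GelMA. Other explanations worry me less. Both groups receive the same warm citrate wash, and both contain the same GelMA binding groups. Pores could speed entry, but lysozyme is small and has overnight to travel half a millimetre. Extra pore surface is also an uncertain route to tripled capacity when the protein can already enter the bulk gel. Weaker crosslinking might contribute, but offers no comparably strong source of binding.

My reading is that the alginate-templated discs load more lysozyme, but you cannot yet attribute that to porosity. I am confident about that limit, and I think retained alginate is the likeliest main cause, though it remains unmeasured. Before varying pore architecture, digest some washed, unloaded discs and assay their uronic acid, using solid GelMA digests with and without known alginate additions for calibration. Substantial residue would confirm that you changed the binding chemistry along with the structure, while negligible residue would make porosity much more credible.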